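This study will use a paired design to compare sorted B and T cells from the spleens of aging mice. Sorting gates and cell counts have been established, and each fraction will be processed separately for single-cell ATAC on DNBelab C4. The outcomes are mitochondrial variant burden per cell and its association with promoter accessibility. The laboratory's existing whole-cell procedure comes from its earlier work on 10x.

The inherited procedure brings formaldehyde onto C4, where it can depress mitochondrial yield severalfold and leave variants undetected. Interference with droplet PCR by crosslinks is the suspected cause.

Both sorted fractions will instead receive 1 mL of chilled absolute methanol for 10 minutes on ice, before PBS washing and permeabilization with 0.1% NP-40. Because evidence is sparse and recovery varies by cell type, a pilot will assess mitochondrial share and transcription start site enrichment separately in each population. Variant burdens will be compared only after both show adequate coverage.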